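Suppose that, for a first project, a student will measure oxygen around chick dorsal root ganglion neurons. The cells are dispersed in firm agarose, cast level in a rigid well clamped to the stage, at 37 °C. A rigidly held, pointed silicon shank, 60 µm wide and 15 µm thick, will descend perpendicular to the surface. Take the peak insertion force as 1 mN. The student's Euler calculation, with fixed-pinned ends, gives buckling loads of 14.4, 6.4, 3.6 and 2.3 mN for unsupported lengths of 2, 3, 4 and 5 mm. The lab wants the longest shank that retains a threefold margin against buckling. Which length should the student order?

We need a buckling load of at least 3 mN, so the table points to 4 mm, provided the arithmetic and end conditions hold. Bending about the thin axis gives a second moment of 60 × 15³/12, or about 16,900 µm⁴. With a silicon modulus near 170 GPa, we recover 3.6 mN for a fixed-pinned length of 4 mm.

The assumption that could matter most is the pinned tip, because a tip free to move sideways would buckle at about one eighth of that load. A point entering level gel perpendicularly should dig in rather than skate, and the clamped well and rigid holder prevent either assembly from shifting. That leaves the softness of the gel itself.

To act as a pin, the gel needs a lateral stiffness comfortably above the load divided by the length, which is 3.6 mN over 4 mm, or about 1 N/m. If we estimate 50 kPa for firm agarose, a force approaching 1 mN must engage a region whose size is roughly the square root of force over modulus, about 140 µm. Multiplying that size by the modulus gives around 7 N/m, enough to bring the buckling load within a few percent of the pinned value. Even at 20 kPa we get about 4 N/m, so the choice does not hinge on our exact modulus. Deeper insertion adds support and shortens the exposed span.

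Warming to 37 °C changes silicon's stiffness by far less than one percent, and dispersed neurons are too soft to act as hard obstacles. Neither threatens the 20% reserve above our required load.

We therefore have a margin of about 3.6 at 4 mm and only 2.3 at 5 mm. The student should order the 4 mm shank, which carries little risk of buckling in this setup.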